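**Checking target activity in drug-tolerant persisters after washout**

In ALK1903 lung cancer cells that survive nine days of 1 µM alectinib, ALK phosphorylation is still low after a day in drug-free medium and returns by about two weeks. If you replate such persisters overnight in drug-free medium and add a second compound, you are dosing cells whose target is still suppressed. Calling the result killing "without concurrent ALK inhibition" would claim an independence you have not shown.

The cause is unknown. Cells may retain alectinib, which would make the second treatment a hidden combination and could bias vehicle controls. Alternatively, low ALK activity may belong to the persister state, in which case extra rinsing would not help. Either way, the tolerance is real: under continuous alectinib, the early apoptotic response disappears while ALK stays off.

Plate spare vehicle wells and blot phosphorylated and total target at dosing, beside untreated parental cells and persisters kept on drug. Do this for other lines and inhibitors too, even fast-clearing ones, since recovery there is not established. Do not substitute phospho-ERK or phospho-AKT. In ALK1903 persisters, both stay on while ALK is off, and respond to the EGFR inhibitor erlotinib instead.

If target phosphorylation is near the parental level, proceed as usual. If it is low, blot again at readout and report the result as "in inhibitor-free medium, with target phosphorylation still low at dosing".

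To learn whether the second compound needs the target suppressed, first try a washout time course, sampling for example on days 0, 1, 3, 7 and 15. At the earliest recovery, test the compound with and without the original inhibitor. Recheck tolerance then, because it may not outlast target suppression. ALK1903 persisters regrown without drug for about two and a half months are sensitive to alectinib again. If tolerance has gone, your result no longer describes persisters.

Ordinary vehicle controls remain right for cells never exposed to the inhibitor. You also need no washout check when you deliberately keep the inhibitor present, or when you only ask which schedule leaves fewer cells, since carryover is part of that schedule.

Whenever your conclusion depends on the target being active after washout, measure its phosphorylation during the assay, and write "without concurrent target inhibition" only when it has recovered.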